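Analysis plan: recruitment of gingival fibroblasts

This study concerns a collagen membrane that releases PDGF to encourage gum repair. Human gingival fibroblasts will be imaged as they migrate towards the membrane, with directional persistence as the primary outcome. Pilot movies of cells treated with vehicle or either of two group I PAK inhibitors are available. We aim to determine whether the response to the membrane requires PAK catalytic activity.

Conventionally, impairment by two inhibitors would establish the requirement. However, both could produce the same on-target artefact, since inactive PAK is thought to accumulate in fibroblasts and scaffold excess PI3K signalling. A kinase-dead construct would share the problem.

The effect has not been consistent across laboratories, and some cancer lines show lower phospho-AKT. We will therefore first quantify normalised phospho-AKT, spreading and cortactin rings at our assay's dose and timing.

Regardless of that outcome, the primary analysis will cross PAK inhibition with PI3K inhibition (10 µM LY294002, one hour before imaging), each with and without the gradient. Persistence will be net displacement over path length in equal windows, and R will be gradient minus no-gradient persistence. We will compare R(vehicle) − R(PAK inhibitor) with R(LY294002) − R(both).

Interpretation requires a preserved R(LY294002), continued PAK inhibition and suppression of excess signalling. Loss of the deficit in the second contrast will count as rescue, and shrinkage as partial PI3K involvement. An undiminished deficit will support a catalytic role. Speed and alignment will be analysed separately.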